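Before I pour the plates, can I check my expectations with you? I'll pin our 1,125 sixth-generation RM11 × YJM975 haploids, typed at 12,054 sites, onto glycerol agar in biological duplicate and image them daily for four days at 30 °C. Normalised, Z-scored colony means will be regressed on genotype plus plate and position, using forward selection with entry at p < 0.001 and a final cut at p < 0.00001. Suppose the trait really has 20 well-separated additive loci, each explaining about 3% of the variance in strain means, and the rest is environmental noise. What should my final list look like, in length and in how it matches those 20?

Your expectation mostly comes down to signal size against the thresholds. With 1,125 strains, a locus explaining 3% of the variance gives a test statistic of roughly 5.9 standard errors even before any other locus is fitted, against about 3.3 for entry. Once the other loci are in the model, residual variance falls towards 40% and that statistic rises to about 9. Your final cut corresponds to about 4.4, so you should rarely lose a true locus.

The natural worry is that forward selection across 12,054 markers will fit noise. At the entry threshold it will admit some, perhaps several to a dozen terms. At the final threshold, however, even treating every marker as independent gives only about 0.12 chance hits, and linkage reduces the effective number of tests. Selection makes the final p-values somewhat optimistic, but false positives would need to be tens of times more frequent to form a sizeable share of your list. That is unlikely with this many strains and so few fitted terms.

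The other issue is what counts as a match. Your markers average about 1 kb apart, and neighbours remain strongly correlated even after six generations. The selected marker will therefore often be a close neighbour of the causal site. Occasionally an imperfect early choice may leave enough signal for a second marker from the same region to enter, so merge tightly linked hits before counting. With well-separated loci this strong, that should affect few entries.

You should expect about 20 loci, typically 20 or 21, covering all or very nearly all of the true ones, with usually no false locus and occasionally one. Lead markers should generally lie within a few kilobases to roughly 10 kb of the causal sites, depending on local recombination, and together explain about 60% of the variance. Under your assumptions, you can go ahead and pour the plates.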